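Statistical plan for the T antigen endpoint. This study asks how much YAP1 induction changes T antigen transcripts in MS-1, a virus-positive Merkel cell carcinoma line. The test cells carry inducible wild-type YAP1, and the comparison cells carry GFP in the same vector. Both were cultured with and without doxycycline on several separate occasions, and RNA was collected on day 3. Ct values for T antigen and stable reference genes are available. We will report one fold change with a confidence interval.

We will compare the test line directly with the comparison line. Such a contrast can exaggerate repression when the reference expresses a TEAD-binding-defective YAP1 or WWTR1, because those proteins can themselves elevate T antigen. Our reference expresses GFP, which has none of their interaction domains and accounts for doxycycline exposure and induction. The standard analysis therefore needs no additional arm or correction.

For every sample, ΔCt will be the T antigen Ct minus the mean reference gene Ct. Provided that amplification efficiencies are close to 100%, each line's log2 response will be its uninduced ΔCt minus its induced ΔCt. Within each experiment, we will subtract the GFP response from the YAP1 response.

We will test the mean difference against zero with a two-sided t test, treating independent inductions as replicates. Raising 2 to the power of that mean, and of its 95% confidence limits, will give the fold change and its interval. The result will be described as the effect of YAP1 induction, without a claim about which binding partner mediates it.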